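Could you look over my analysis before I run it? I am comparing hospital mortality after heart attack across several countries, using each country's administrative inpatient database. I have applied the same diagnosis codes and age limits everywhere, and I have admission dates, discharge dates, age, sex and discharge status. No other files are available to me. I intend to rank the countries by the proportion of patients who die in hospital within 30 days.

Matching codes will not give you matching populations, because billing rules decide who becomes an inpatient. Someone who dies an hour after arrival may be an inpatient in one country and an outpatient in another. Roughly a quarter of hospital deaths from infarction fall on the arrival day, so a country can rank badly just by recording them.

1. Find out how each country bills deaths before admission, and tabulate deaths by length of stay. A small day-zero share suggests omissions.
2. Calculate D/N, the in-hospital deaths within 30 days divided by cases.
3. Since you lack emergency files, remove all same-day stays, survivors included, in every country. Calculate (D − D0)/(N − N0), where N0 counts stays with identical admission and discharge dates and D0 counts their deaths.
4. Standardize both versions by age and sex, keep transfer rules fixed, and present them together.

The exclusion understates absolute mortality and discards deaths that may reflect early care. It has been checked in few settings, and remaining differences may reflect severity or coding as well as quality.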